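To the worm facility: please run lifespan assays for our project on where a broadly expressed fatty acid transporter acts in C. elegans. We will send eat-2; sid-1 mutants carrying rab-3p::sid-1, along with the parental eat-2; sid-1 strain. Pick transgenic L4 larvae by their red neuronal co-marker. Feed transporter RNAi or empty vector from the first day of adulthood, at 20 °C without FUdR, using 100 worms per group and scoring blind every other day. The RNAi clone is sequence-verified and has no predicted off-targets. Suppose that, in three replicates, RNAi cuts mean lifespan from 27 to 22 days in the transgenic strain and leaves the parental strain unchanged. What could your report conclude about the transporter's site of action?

Your design lets feeding RNAi work only where SID-1 has been restored, and the transgenic worms lose five days while the parental worms lose none. The natural reading is that the transporter acts in neurons.

Several worries fall away quickly. Slow pumping in eat-2 could reduce the RNAi dose, but that would hide an effect rather than create one. Starting in adulthood largely excludes developmental damage, and the verified clone makes another target unlikely. The transgene could alter lifespan by itself, but your empty vector group carries it too. Without FUdR, internal hatching could inflate deaths, though we would routinely censor those animals.

If the neuronal reading later proved false despite clean assays, the likeliest reason would be that SID-1 was also made somewhere else. Promoters in multicopy transgenes can leak, and the intestine is the main suspect. It meets the ingested RNA first, and because worms amplify silencing, a little SID-1 could be enough. It is also their main organ for handling fat, so losing a fatty acid transporter there could easily shorten life under dietary restriction.

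Nothing in the experiment excludes this. The parental strain shows that the effect needs the transgene, but cannot show where the transgene works. The red marker identifies carriers without revealing faint SID-1 expression elsewhere, and three replicates would simply repeat the same leak. I have no evidence that your line leaks, but the risk is too substantial to dismiss.

Our report would therefore conclude that adult knockdown shortens eat-2 lifespan through cells sensitized by the transgene, with neurons a candidate site that remains unproven. I am confident of that limited statement. Before naming neurons, I would make one check, crossing in an endogenous fluorescent tag on the transporter and imaging both strains under the same feeding conditions. Neuronal loss with preserved signal elsewhere, especially in the gut, would support your interpretation, whereas intestinal loss would leave the site unresolved.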